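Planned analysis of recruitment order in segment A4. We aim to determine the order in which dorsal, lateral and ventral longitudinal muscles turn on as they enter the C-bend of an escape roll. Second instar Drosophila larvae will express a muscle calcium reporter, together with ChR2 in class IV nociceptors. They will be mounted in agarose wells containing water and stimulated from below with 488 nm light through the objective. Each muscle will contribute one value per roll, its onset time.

The only event being timed is onset on entry into the bend, and that suits this preparation. About four of every five rolls evoked this way present the facing muscles as they contract. That imbalance hampers studies of when activity ends or of muscles working in the opposite phase. Our endpoint requires neither, so the commonest view is the one we need.

Collection will use the standard nociceptor stimulus. Because rolling occurs in only a small proportion of larvae, we will rear animals well in excess of our target number of rolls. Each recording will be logged with its larva and its direction, and we expect similar numbers of clockwise and counterclockwise events.

A roll will be included when the muscles facing the objective are contracting into the bend. Relaxing views will be set aside before any timing is measured, at an expected cost of about a fifth of the rolls.

In each included roll, we will identify the A4 muscles by position and attachment, then follow their fluorescence and length. Onset will be the start of brightening in a muscle that also shortens, judged by one criterion fixed in advance. A muscle that is already bright when it comes into view will have its onset recorded as missing.

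Muscles will be ranked by onset within each roll, with those starting in the same frame treated as tied. We will summarize the two directions separately and group repeated rolls by larva, so that one active animal cannot dominate the result.

We will consider the measurement successful if individual muscles can be recognized while brightening and shortening and their order recurs across rolls. Conclusions will be confined to that order of entry.

The study will go ahead with stimulation through the objective and analysis of contracting views, with no change to the lighting or trigger.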